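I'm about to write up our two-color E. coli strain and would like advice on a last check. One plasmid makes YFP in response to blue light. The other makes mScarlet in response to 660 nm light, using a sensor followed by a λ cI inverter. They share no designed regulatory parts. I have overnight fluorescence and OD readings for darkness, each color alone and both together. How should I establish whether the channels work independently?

Sort your conditions by cI level. It peaks without red, when mScarlet is off, and can depress YFP even without a designed target. Looking only for a burden-related drop under red would miss this.

At fixed blue, divide background-corrected YFP per OD with red by that without red. A result above one suggests repressor-associated suppression, below one suggests burden, and near one allows independence or cancellation. Then repeat using the red sensor without its inverter. If the dependence disappears, the inverter is implicated. Evidence for this effect is limited, so rely on your own measurement.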